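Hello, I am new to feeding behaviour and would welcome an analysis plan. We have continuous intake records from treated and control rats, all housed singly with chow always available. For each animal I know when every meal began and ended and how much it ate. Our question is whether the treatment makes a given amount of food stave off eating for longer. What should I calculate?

Calculate how full each rat is when each meal ends. Rats often resume eating before they are empty, so interval divided by meal size overlooks leftovers, and it mixes in baseline waiting too.

Begin at zero after a long pause. Between meals, reduce the square root of fullness by k × elapsed time/2, stopping at zero. Square the result and add the new meal. Use a single k, tuned to predict held-out control intervals.

Regress the following intervals on fullness, group and their interaction, with random rat intercepts, keeping light and dark apart. Compare slopes and predicted intervals at matched fullness.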